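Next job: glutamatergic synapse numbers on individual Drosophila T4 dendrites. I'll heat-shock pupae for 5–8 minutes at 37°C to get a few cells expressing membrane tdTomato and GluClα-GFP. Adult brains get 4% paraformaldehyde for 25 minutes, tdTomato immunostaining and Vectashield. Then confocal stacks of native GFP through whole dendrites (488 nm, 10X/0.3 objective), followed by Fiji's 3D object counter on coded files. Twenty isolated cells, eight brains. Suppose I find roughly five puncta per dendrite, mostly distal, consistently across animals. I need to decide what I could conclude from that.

I picture a GluClα-GFP molecule made after the brief heat shock. It has days to reach a synapse, so lingering heat stress doesn't worry me. Overexpression might send it into an extra cluster, but that would tend to raise the count. Twenty-five minutes of fixation should hold it in place, still fluorescent through staining and mounting.

Then its light enters a 0.3 NA objective and spreads into a spot roughly 1 µm wide and 10 µm or more deep. Its whole dendrite spans only roughly 10–15 µm, and I'd expect a few dozen glutamatergic inputs, mainly from Mi9, crowded towards the tips. Many neighbours will be within a micrometre, so their light merges and Fiji counts each patch once. That could easily turn dozens into five, and would do so consistently in every animal.

I could conclude that tagged GluClα is enriched distally, but five puncta would probably be a severalfold undercount of synapses. Zooming won't separate them. I'd reimage with a 63X/1.4 oil objective, using roughly 70 nm pixels and 0.2 µm steps, then check apposition to presynaptic Bruchpilot and compare with electron microscopy counts before calling the puncta synapses.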